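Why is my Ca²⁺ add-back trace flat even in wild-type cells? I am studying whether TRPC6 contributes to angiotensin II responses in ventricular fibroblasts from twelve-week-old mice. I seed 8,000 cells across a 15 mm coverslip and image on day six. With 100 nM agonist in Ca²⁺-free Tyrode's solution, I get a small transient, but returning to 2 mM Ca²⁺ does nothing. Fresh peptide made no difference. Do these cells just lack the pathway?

Traces like these can arise when cardiac fibroblasts spend several days far apart on glass. They take on a myofibroblast-like state in which store release shrinks and entry can become undetectable. Your seeding works out to about 45 cells/mm², so the flat trace may reflect the culture conditions, which fresh peptide cannot fix.

Aim above roughly 300 cells/mm² with your next isolation. Pre-plate for 24 hours, harvest, and pipette 10,000 cells in 10 µL onto each dry coverslip. The bead should stay under about 6 mm wide. Give it one to two hours in a humid incubator, then slowly add 1–2 mL of medium. Change from serum to 0.01% bovine serum albumin at least 24 hours before imaging, and select small regions within cells near the center.

That density is a guide with only modest evidence behind it, so run your old plating alongside and stain both for α-smooth muscle actin. Once wild-type entry is visible, test TRPC6 at matched density and age, since slower growth alone could imitate a missing channel.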